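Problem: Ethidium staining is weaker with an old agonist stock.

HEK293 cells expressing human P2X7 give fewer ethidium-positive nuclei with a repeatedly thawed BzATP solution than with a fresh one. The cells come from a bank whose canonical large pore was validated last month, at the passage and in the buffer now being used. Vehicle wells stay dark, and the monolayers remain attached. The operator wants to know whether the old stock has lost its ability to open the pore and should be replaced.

Most people would first compare dilution series of the two stocks by ethidium uptake, and that is the right approach here.

Ethidium can mislead when the question is whether an uncharacterized cell type forms the large pore at all. Such cells may stain as often as a pore-forming control while keeping out a bigger dye such as TO-PRO-3, so they need both dyes and a comparison of onset times. This bank has already had its pore validated under the same conditions, and ethidium alone is a reasonable readout.

1. Prepare matching dilutions of both stocks and apply them to replicate wells on one plate at 37°C.
2. Include vehicle wells and wells with agonist plus a selective P2X7 antagonist.
3. Image every well after the same exposure time.
4. Count attached cells as positive when their fluorescence exceeds the vehicle mean plus three standard deviations.
5. Plot the positive percentage against nominal BzATP concentration.

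If the old stock consistently needs a higher concentration to give the same response, discard it and freeze the fresh solution in single-use aliquots.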